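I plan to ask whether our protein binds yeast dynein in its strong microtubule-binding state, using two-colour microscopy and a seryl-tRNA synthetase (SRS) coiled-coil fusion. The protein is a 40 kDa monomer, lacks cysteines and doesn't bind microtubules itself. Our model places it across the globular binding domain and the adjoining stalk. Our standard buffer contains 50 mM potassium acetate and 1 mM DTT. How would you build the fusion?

Background from partner sticking to the lattice troubles many such assays, but your protein doesn't do that. Your difficulty is that part of the proposed binding site is also a control element. Helices that signal by slipping past each other must be held at the right offset once they are removed from their parent protein, or you may display the right sequence in the wrong state.

For the Dyn1 stalk, four residues decide the offset. A 3015–3309 fusion acts as the weak 89:82 register, even when labelled otherwise, and could make a real interaction look marginal. Grafting 3097–3220 onto SRS's own helices gives about ninefold tighter microtubule binding, but discards the stalk that your model requires.

So use Dyn1 3019–3309, the 85:82 register, and confirm both ends from the sequence. Introduce K3077C and A3250C and oxidise them to a disulfide, since this fusion reaches full strong binding only when cross-linked. Remove DTT from the assay buffer and from both protein stocks; your partner has no cysteines to protect. Confirm the cross-link and measure microtubule affinity first. Then titrate the fusion at a fixed partner concentration, with 3015–3309 as the weak comparison, and judge recruitment at matched microtubule occupancy.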